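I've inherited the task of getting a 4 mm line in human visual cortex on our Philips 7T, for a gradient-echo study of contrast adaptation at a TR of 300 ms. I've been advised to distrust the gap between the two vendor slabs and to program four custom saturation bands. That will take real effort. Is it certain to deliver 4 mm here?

No. Four bands give about 4 mm and largely suppress leakage in motor cortex on a Siemens Terra, so here they are a starting point. The problem itself does occur on Philips: vendor slabs leave a line wider than their gap, around 7–9 mm without overlap. Closing the gap costs signal, much of it by 4 mm according to unquantified scanner experience.

So I'll write the Shinnar–Le Roux pulses (256 samples, maximum phase, root flipping, 0.01% passband and 0.1% stopband ripple). My inner bands will be 15 mm thick and 3 mm apart, at time-bandwidth product 19, 7.8 ms and 110°. The outer ones will be 120 mm thick, at 2.7, 3.8 ms and 120°. I'll budget for roughly triple the SAR.

After shimming and setting transmit power locally, I'll compare phase-encoded FLASH with and without saturation for width, leakage and centre signal, and check SAR and fat. I expect a narrower line than the vendor slabs give. I'll book one pilot, tune the bands towards 4 mm there, and run the study at that measured setting.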